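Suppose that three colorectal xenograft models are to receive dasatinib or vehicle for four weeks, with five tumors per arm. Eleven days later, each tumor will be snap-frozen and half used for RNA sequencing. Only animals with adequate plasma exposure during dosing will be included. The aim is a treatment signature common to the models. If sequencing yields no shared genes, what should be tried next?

Failed dosing or absorption is the obvious suspect, but the exposure requirement excludes it. Consider instead the pause between sustained treatment and sampling, which invites the explanation that the effect left with the drug. Elimination from blood and recovery of tissue are different processes, and silence in one assay does not prove recovery in another. An investigator who blamed the eleven days might discard the remaining halves while they still held a signature.

Breast cancer xenografts treated for weeks with dasatinib can show diminished phosphorylation of Src family kinases, their substrates and other targets one to three weeks later, despite having no shared transcriptional response. No mechanism is established, and extension to colorectal models needs testing.

Before dosing more animals, therefore, profile phosphotyrosine in the frozen halves. Tag the peptides, enrich by antibody and metal affinity, and adjust loading from the immunoprecipitation supernatant, as phosphopeptide centering could hide a general reduction. Compare each site with its own model's vehicle mean. A persistent footprint should show as Src family kinases, tensin, delta-catenin, DDR1 and ephrin receptors declining together in all three models.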